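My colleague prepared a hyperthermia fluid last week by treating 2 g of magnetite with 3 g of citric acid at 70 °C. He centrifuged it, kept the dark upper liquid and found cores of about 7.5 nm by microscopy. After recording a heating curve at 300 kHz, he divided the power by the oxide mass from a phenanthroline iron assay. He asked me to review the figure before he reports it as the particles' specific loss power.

That much citric acid at 70 °C etches magnetite, and the liquid he kept retains the products. Perhaps half his assayed iron is dissolved or in fragments too small to heat, making his figure about twofold low.

To find out, he should run frozen-fluid magnetometry, subtract the diamagnetic signal and extrapolate the linear high-field data to zero field for m₀. With σ ≈ 50 A·m²/kg, the proper denominator is (m₀/σ) × (heated volume/aliquot volume), converted to grams. Phenanthroline then provides the cross-check. Meanwhile, he should label his figure as a lower bound based on total iron.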